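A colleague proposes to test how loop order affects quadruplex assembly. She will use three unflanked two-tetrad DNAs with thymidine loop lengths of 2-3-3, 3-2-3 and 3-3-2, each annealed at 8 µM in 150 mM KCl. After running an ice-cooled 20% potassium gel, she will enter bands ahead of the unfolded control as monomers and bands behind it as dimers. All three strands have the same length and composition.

The scoring rule needs changing. Matching length and composition does not remove differences in fold, and mobility follows fold. Baskets run ahead of a 10 bp duplex and clockwise chairs just ahead of 15 bp, so her fast bands can be read as intended. The 3-2-3 DNA, however, runs slightly behind unfolded strands despite being mostly monomeric when dilute. Her table would call it a dimer and could invent an effect of loop order on assembly.

Any band level with or just behind the control should have its entry left blank pending solution measurements. She should look for several imino peaks above 12.0 ppm, which mark monomers, as against signals mostly below 11.7 ppm for multimers. She should then exchange into D2O, where monomer signals go at once and several multimer signals remain the next day.

Concentration matters most when connecting these results to the gel. The 3-2-3 strand also forms multimers at 400 µM, so finding some by NMR would not vindicate the dimer label. Separate tenfold dilutions of DNA and potassium will raise the monomer peaks' share. An 8 µM melt at 295 nm and 0.2°C per minute should lack hysteresis if monomers dominate. I recommend proceeding with those measurements deciding the blank entries.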